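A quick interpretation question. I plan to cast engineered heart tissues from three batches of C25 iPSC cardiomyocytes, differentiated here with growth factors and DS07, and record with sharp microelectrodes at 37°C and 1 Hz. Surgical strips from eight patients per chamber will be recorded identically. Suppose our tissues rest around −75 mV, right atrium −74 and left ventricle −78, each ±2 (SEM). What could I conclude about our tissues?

I first want to know whether the measurement errors really cancel. Both preparations are intact tissue, impaled at the same temperature and pacing rate, so with the same bath potassium and electrode filling, junction offsets should be largely shared. Impalement leak might not cancel, because stem-cell-derived myocytes are smaller. But coupling to neighbouring cells buffers that leak, and it would depolarize the engineered tissue, so it could hardly manufacture a value as negative as −75 mV.

Next I wonder about the reference, since surgical strips come from diseased hearts and have been cut and transported. They would need to be depolarized by something like 10 mV to conceal a substantial gap. Values of −74 and −78 mV are ordinary for human myocardium recorded this way, so I think that is unlikely.

Could the result be peculiar to C25 and this differentiation? Other lines might rest elsewhere, but the question concerns these tissues, and three batches address that. It limits generalization without weakening the comparison.

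I would conclude that your tissues have a diastolic potential at 1 Hz in the range of adult human working myocardium, without the marked depolarization often associated with iPSC cardiomyocytes. Taking the SEMs as reflecting independent preparations, each difference has a standard error of about 2.8 mV and a 95% interval of roughly ±6 to 8 mV. The gaps of 1 mV from atrium and 3 mV from ventricle therefore cannot assign a chamber identity, and resting potential alone does not establish adult inward rectifier density or overall maturity.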